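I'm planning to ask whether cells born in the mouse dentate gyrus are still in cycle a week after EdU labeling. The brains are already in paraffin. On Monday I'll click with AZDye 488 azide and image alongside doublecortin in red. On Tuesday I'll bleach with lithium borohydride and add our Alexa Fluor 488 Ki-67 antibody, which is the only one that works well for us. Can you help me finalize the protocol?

The usual routine of imaging, bleaching and reusing a color fails here because borohydride leaves clicked AZDye 488 bright, even on a second attempt. Monday's EdU would pass for Tuesday's Ki-67, pushing apparent co-expression toward 100% even among postmitotic neurons. Since you need that antibody, swap the days.

1. Begin with Ki-67, doublecortin and Vybrant DyeCycle Violet, and acquire those images.
2. Give the slides 15 minutes in 1 mg/mL lithium borohydride. This clears antibody-bound Alexa Fluor 488 without noticeably affecting the later click.
3. Inspect green at your planned EdU settings, and continue only when Ki-67 is undetectable.
4. Incubate for 30 minutes with 0.2 µM AZDye 488 picolyl azide, 0.8 mM copper sulfate and 1 mg/mL ascorbic acid in PBS.
5. Image EdU, match nuclei through the persistent DNA stain, and score them against the first day's Ki-67 image.

That image was taken before any dye was attached to EdU, so it cannot contain the carryover. Keep any further markers out of green.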